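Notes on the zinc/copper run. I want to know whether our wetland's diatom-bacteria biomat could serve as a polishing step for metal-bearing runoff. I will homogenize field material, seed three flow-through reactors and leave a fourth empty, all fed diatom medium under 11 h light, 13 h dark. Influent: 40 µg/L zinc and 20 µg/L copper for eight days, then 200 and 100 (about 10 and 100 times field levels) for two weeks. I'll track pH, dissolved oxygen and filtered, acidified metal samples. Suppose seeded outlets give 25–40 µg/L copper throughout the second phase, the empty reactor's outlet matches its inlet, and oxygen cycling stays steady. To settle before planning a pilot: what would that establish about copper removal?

My readout responds to copper that passes a filter, so I ask what else could lower it from 100 to 25–40 µg/L. If the mat did nothing, seeded outlets would match the empty one. Losses to tubing, walls or filters, or precipitation from the medium alone, would show in that control, and they don't. Precipitation driven by photosynthetic pH rises would still be the mat's doing.

Could the high dose have poisoned or reshaped the community? Poisoning severe enough to matter should weaken the oxygen cycle, which stays steady. Some selection for tolerant organisms is plausible, but that limits extrapolation to the wetland without undoing the measured removal.

I also wonder about copper leaving on sloughed cells, which filtration would hide. Export would have to be heavy and continuous to explain this much loss, which seems unlikely from a settled, functioning mat. A few unfiltered digests would quantify it.

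I would conclude that the biomat removes about 60–75% of dissolved copper at 100 µg/L, alongside zinc, for two weeks while remaining photosynthetically active. That justifies planning a pilot. It does not separate sorption from active uptake, and long-term capacity and performance in real runoff remain for the pilot to establish.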